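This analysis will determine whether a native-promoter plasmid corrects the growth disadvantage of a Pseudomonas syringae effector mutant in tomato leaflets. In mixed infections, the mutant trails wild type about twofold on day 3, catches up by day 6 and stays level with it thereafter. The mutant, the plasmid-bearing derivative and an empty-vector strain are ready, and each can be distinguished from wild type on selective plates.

The primary endpoint will be day 3, when the defect is present. A harvest deep in the plateau is advisable when a mutant stays attenuated, because plasmid rescue can take much longer to show than the defect itself. This mutant has drawn level by day 6 without help. Beyond that point there is nothing left to rescue, and a working construct would look the same as an inactive one. The ordinary early harvest is therefore the right test.

Each strain will be inoculated separately with an equal number of wild-type cells. We will run three independent experiments with at least three plants per mixture, and score recovered colonies for the plasmid. Each leaflet's test/wild-type ratio will be divided by that of its inoculum and log-transformed.

After confirming that the mutant's mean lies below zero, we will compare the complemented strain with the mutant and with zero. Significant improvement will be called partial rescue if the mean remains below zero, and consistent with full rescue otherwise. Without improvement, we will report no detectable rescue. All estimates will carry confidence intervals.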